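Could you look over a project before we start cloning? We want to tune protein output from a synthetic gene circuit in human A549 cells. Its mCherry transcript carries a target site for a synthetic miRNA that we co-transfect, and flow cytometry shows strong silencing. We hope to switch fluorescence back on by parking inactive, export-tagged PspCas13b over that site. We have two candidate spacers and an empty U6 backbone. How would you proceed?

The natural first move is to use that backbone, but it could leave your switch weak or dead. Silencing happens in the cytoplasm, and U6-made guides mostly never get there, whatever tag the protein carries.

My plan puts guide export first. Synthesise a cassette with the human U1 promoter (roughly 400 bp), adenosine as the first transcribed nucleotide, your 30-nucleotide spacer and the direct repeat. Append the ten or so nucleotides that naturally follow U1, then its 3′ box for end processing. Discard all of the snRNA itself, stem-loop 4 included, since a retained Sm site would cause re-import. The resulting guide is capped and leaves the nucleus.

Next, confirm that each spacer lets active PspCas13b knock down mCherry without the miRNA. Then bring in the miRNA and your inactive protein, and measure rescue from U1 and U6 versions, each relative to a non-targeting guide in the same backbone.

Stay with transient transfection for now. If you later switch to an endogenous miRNA, you will be on untested ground.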